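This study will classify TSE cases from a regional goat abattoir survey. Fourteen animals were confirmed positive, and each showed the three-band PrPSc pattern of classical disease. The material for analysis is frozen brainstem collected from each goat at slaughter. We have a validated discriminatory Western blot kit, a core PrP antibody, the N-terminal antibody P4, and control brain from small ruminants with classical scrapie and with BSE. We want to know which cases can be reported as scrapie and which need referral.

Cases will be classified by the standard discriminatory blot. Band size needs extra care after an isolate has passed through rodents, because the recipient can yield 21K from BSE or 19K from scrapie. Identification then requires comparing transmission efficiency across mouse lines and typing each brain. Our samples come from the goats themselves, so no recipient has influenced the pattern and the usual reading applies.

1. We will homogenise each brainstem and digest it with proteinase K according to the kit instructions, processing both controls in the same batch. This keeps differences in digestion from being mistaken for differences between cases.

2. We will run duplicate gels, each carrying size markers and both controls. Loading will be adjusted to give clear, unsaturated bands.

3. One membrane will be probed with the core antibody and the other with P4. Digestion removes most of the P4 epitope from BSE PrPSc but largely spares it in classical scrapie.

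4. For each goat, we will record the position of the unglycosylated band against the controls, the P4 signal relative to the core signal, and the share of signal in the diglycosylated band.

5. A band near 21K with strong P4 binding, matching the scrapie control, will be reported as classical scrapie under the kit's criteria.

6. A band near 19K with weak P4 binding will be reported as BSE not excluded and sent to the reference laboratory. Heavy diglycosylation adds to the suspicion, but the blot cannot confirm BSE because CH1641-like scrapie also gives a low band.

7. Faint, mixed or discordant patterns will be repeated once from fresh homogenate and referred if still unclear. Any run whose controls fail will be repeated in full.

The report will list each goat's measurements and classification. Cases with a clear scrapie pattern need no mouse transmission for this purpose.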